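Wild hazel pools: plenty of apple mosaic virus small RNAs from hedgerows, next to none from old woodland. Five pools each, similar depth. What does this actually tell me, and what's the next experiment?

It tells you that hedgerow pools contain more viral small RNA, which need not mean more infected trees. Woodland hazels could be uninfected, carry less virus or make fewer siRNAs, and one heavily infected bush can dominate a pool. Even a mostly infected pool can look negative, so the hedgerow signal sets no detection limit and the number infected in woodland is still unknown.

Next, run RT-qPCR on the individual trees behind all ten pools, with a host control to catch inhibition. Fewer woodland positives means lower prevalence, while equally frequent but weaker positives means lower titre. Similar frequency and titre points to a silencing difference, which you can check with small RNA and rRNA-depleted libraries from the same extracts.

If you resample, take young spring leaves from several branches, since the virus is patchy and declines in summer heat. Record planting history too, because hedges may share infected nursery stock.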